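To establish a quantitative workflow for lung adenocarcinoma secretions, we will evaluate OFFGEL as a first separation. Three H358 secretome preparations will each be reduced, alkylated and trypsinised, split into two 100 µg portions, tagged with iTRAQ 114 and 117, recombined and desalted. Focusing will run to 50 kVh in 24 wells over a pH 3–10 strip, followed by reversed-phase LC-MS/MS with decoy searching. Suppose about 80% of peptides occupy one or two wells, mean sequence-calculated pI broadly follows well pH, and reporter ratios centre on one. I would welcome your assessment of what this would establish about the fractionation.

Finding about 80% of peptides in one or two wells indicates good focusing, given that each well spans roughly 0.3 pH units. The agreement between mean calculated pI and well pH shows that separation follows the intended property.

One question is whether the tags distort that separation, since iTRAQ modifies N-termini and lysines, whereas the calculation uses unmodified sequences. Serious distortion would be expected if labelling abolished those positive charges. However, the tag carries a basic N-methylpiperazine group, so each modified amine is replaced by another protonatable site. The pKa values change somewhat, and some peptides, particularly basic ones, may shift wells, but a fully labelled peptide still focuses at a single pI. The narrow distributions and the pH trend themselves argue against substantial disruption. Moreover, the 114 and 117 tags differ only isotopically, so both versions of a peptide move together and any shift leaves their ratio unchanged.

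Ratios centred on one are what equal portions should give, and indicate no overall channel bias. Their spread across the three preparations will describe the technical precision.

These results would establish that OFFGEL separates iTRAQ-labelled H358 secretome peptides by isoelectric point with good resolution while preserving the expected 1:1 ratio. It is a suitable first separation for this quantitative workflow.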